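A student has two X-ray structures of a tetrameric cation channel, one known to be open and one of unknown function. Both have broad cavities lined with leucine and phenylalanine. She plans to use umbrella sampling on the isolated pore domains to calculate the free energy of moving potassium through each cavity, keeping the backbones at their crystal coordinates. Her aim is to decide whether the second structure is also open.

**Would a low barrier show that it is open?**

No. Such a cavity can block ions by losing water, which may require the inner helices to approach each other and rotate. A fixed backbone prevents this even when side chains move freely. The cavity stays wet, and a closed pore can look as passable as an open one.

**How should she prepare the two systems?**

She should minimize, equilibrate for about 50 ns with restraints, and then release the whole protein for at least 200 ns without voltage. Once cavity hydration, helix spacing, side-chain orientations and hinge hydrogen bonds plateau, she can seed her windows, leaving the backbone free. Any narrowing should be slight, repeatable and absent from the open control, and the tetramer must hold together.

**What would justify calling the pore non-conducting?**

A higher barrier is suggestive. She should confirm that both hydration and current fall well below the control in five to ten unrestrained runs of about 1 µs at 300 mV in 1 M KCl. The cavity need not empty. Even then, she has not proved that this is the physiological closed state.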